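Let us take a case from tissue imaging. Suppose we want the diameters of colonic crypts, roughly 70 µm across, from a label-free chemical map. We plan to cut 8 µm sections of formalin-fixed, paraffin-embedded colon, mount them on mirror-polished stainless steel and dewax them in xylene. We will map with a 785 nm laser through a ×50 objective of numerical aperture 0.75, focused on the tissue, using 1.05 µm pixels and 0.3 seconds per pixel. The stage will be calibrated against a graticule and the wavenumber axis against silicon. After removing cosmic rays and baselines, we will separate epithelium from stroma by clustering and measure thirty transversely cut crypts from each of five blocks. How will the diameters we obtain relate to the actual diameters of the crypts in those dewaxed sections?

If your diameters came out wrong despite good graticule and silicon checks, the error would have to lie in where the map places the edge of the epithelium, which neither calibration tests.

One possible cause is the mirror. It returns laser light through the section and redirects Raman light towards the objective, so could it spread the epithelial signal into the stroma? Your focal spot is roughly 1 µm across, and the tissue is only 8 µm thick and lies directly on the steel. Oblique reflected rays can sample a few micrometres to either side, but this defocused contribution is diffuse and less efficiently collected. It also carries stromal signal inwards just as it carries epithelial signal outwards, softening the boundary without greatly moving its midpoint. A 10% overestimate would need every edge displaced outwards by 3.5 µm, which is unlikely with this geometry.

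The other candidate is clustering. Short exposures give noisy spectra, and residual wax or mucin could attract clusters of their own. Mixed boundary pixels might also be assigned consistently to one tissue. However, nucleus-rich epithelium and the surrounding collagen-containing stroma differ chemically, and a crypt spans about 67 pixels. A one-pixel error on each side changes its diameter by only about 2 µm, or 3%. Measuring the outer epithelial outline, including the enclosed goblet cells and lumen, makes internal misclassification largely irrelevant. An overlay on the white-light image would reveal any gross failure.

Your diameters should therefore closely match those in the dewaxed sections, with a 70 µm crypt reading about 70 µm, to within roughly 2 to 3 µm, and no substantial enlargement from the steel. Processing shrinkage matters only if you extrapolate to living tissue, since it is already part of the sections you are measuring.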